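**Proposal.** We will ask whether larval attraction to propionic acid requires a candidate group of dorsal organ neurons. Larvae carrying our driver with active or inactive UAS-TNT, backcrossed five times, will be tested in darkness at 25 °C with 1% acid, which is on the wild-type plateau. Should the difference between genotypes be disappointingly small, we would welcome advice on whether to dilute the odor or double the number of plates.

**Review.** Both fallbacks aim to sharpen a difference between two lineages before establishing where it comes from. If a line carrying a tool is slightly impaired even when the tool is supposedly off, more replication just measures the impairment more precisely, and a harder task may magnify it.

In this design, any handicap of the active TNT parent would be booked as silencing. You could tune the assay until it convincingly implicated neurons that contribute nothing.

There is specific reason for concern, although it rests on one odorant and assay. Active UAS-TNT seems able to reduce attraction to 1% propionic acid without a driver, even in backcrossed stocks and although wild type responds maximally. Leakiness and an insertion effect are both candidates, and the inactive line can't be relied on to reproduce either.

Please replace the fallback with a pilot of three controls: driver with inactive TNT, and each TNT line crossed to background. You may need more odor, so include 5%. Adopt the lowest concentration giving strong, comparable attraction in all three. Then run the four genotypes together, about 20 plates of 50 larvae each. The silenced group must differ from both its inactive counterpart and active TNT alone. Report the active-minus-inactive difference with the driver, less the same difference without it, with a confidence interval.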